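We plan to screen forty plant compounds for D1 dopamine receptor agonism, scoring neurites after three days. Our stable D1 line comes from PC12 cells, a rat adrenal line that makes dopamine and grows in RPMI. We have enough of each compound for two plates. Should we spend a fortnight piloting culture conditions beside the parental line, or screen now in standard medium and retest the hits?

Your detector produces the very kind of substance you want it to detect. Wherever that happens, the blank may already be responding, and additions look smaller than they are. Human UDP-glucose dehydrogenase made in bacteria is an example: it emerges holding a bacterial mimic of its inhibitor, so the supposedly untreated enzyme is already inhibited.

Your cells likewise extend neurites without agonist, despite selection, probably in response to their own dopamine. Real agonists could vanish into that background, and retesting hits would never recover them.

Run the pilot. Grow and plate with 10 µM haloperidol to block D1, wash thoroughly the next day, then keep 10 µM reserpine in vehicle and agonist wells to deplete dopamine. Include untreated parental and D1 cells to gauge the background. Adjust the washes and any reserpine pretreatment until healthy cells give a low baseline and respond strongly to 10 µM SKF81297 within 48 hours, then screen under those conditions.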